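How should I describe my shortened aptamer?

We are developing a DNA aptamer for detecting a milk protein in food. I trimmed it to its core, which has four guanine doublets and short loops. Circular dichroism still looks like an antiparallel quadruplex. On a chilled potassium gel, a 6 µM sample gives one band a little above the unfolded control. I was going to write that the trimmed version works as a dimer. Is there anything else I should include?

Hold off on "dimer", because a single strand could give exactly that band. Two-tetrad quadruplexes vary widely in speed with the path of their loops. Baskets are fast, but anticlockwise chairs can fall behind unfolded DNA and overlap with multimers. Your CD spectrum does not count strands either.

Start with a UV melt at about 6 µM, going up and down at 0.2°C per minute and reading 295 nm. Curves that fail to retrace suggest several strands. Curves that coincide favour one without proving it.

Then get an imino NMR spectrum. Expect a two-tetrad monomer to show eight signals, several beyond 12.0 ppm, all vanishing at once in D2O. Multimers sit mainly under 11.7 ppm and retain some signal the next morning. NMR usually needs far more concentrated DNA than your gel, which can itself create multimers. Cut the DNA tenfold and, separately, the potassium tenfold, and see which peaks grow relative to the rest. Those are monomer peaks.

The slow chair has few assigned examples, all with thymidine loops, and pairing within your loops could change the fold. Use two-dimensional NMR if you want to name the topology.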